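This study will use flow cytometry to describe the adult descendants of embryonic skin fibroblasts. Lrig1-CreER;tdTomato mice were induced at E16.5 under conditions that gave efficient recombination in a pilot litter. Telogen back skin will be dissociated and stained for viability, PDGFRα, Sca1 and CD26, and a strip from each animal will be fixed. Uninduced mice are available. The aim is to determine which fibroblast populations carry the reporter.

The tdTomato gate will be set on reporter-negative cells, and leakiness will be measured in uninduced mice of the experimental genotype. Sca1+ fibroblasts from induced mice will not serve as a negative population. Although sparse induction marks mainly arrector pili and dermal papilla, efficient induction extends to many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. A gate drawn to exclude all lower dermal cells would therefore remove real signal.

For each mouse, we will divide live, single tdTomato+ PDGFRα+ events by all live, single PDGFRα+ events, separately within the Sca1+ and Sca1-negative gates. Cells positive for both tdTomato and Sca1 will be retained and will not, by themselves, be interpreted as contamination or fate change. CD26 will not define papillary identity, since it marks most adult reticular fibroblasts.

Because dissociation destroys positional information, we will locate labelled cells in the fixed strips, scoring sheath and reticular fibroblasts separately. The expected pattern comes from limited histology, so no particular deep fraction will be assumed.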